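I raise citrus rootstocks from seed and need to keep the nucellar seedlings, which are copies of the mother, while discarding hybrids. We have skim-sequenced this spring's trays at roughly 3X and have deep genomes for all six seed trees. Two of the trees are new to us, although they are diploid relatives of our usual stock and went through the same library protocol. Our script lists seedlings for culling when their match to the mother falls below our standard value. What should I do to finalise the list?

Mismatches in skim data arise from both inherited differences and technical error, and the error can depend on genotype. A tree's true copies can therefore resemble hybrids under a protocol that suits its relatives.

Before culling, sequence one to three newly prepared libraries per seed tree at 3X and run them through your script. If they score like your usual trees' replicates, keep the standard value. If they score lower, set that family's cutoff from their fifth percentile, treating it as provisional with so few libraries. Seedlings scoring like their mother's own DNA give you no evidence of hybridity.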